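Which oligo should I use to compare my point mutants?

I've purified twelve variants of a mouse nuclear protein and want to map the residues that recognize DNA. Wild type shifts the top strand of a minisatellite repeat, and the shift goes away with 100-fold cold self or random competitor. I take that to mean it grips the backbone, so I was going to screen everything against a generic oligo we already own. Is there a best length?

**Best answer**

Find out what wild type prefers before screening. If it reads bases, mutations in the very residues you want could look harmless on generic DNA.

Your competition doesn't establish backbone binding. When probe is saturating and protein is limiting, the band falls to about 1/(1 + x/r) of its starting intensity, x being the fold excess and r the competitor-to-probe ratio of dissociation constants (Kd). A competitor twenty times weaker would still take away over 80% of your band. You also know nothing about the bottom strand, which could be a much better ligand.

Here is what I would run:

1. Most importantly, get top strand, bottom strand and annealed duplex as separate biotinylated samples, along with shuffled controls that preserve length and base content.
2. Add a series with increasing repeat copies in a constant overall length. Look for the plateau, as a single unit may barely bind.
3. Put each on a surface plasmon resonance chip at the same low density, near 60 response units. Try a blank plus doubling protein concentrations from 50 to 800 nM. Allow three minutes of association and ten of dissociation, and extend the concentrations until they span each Kd.
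4. Fit steady-state response against protein concentration P using R = Rmax × P/(Kd + P), or take koff/kon if the kinetics are simple. Quote ratios of apparent Kd, because repeats present several sites. For unfittably weak binding, state only that Kd exceeds a limit.
5. Confirm that any tag is inactive by itself and that a known binding-site mutant, if you have one, loses affinity. If the results conflict with your gel, redo it using the strongest ligand, subsaturating protein and several competitor doses.

Then screen your variants against the winner and its shuffle. If the whole set binds equally, any member will serve. There is little evidence on how often your pattern hides a strong preference, and buffer and immobilization can affect the comparison, so do the check. Meanwhile, describe the protein as binding DNA, including excess unrelated DNA, with unknown preference. None of this locates it in cells.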